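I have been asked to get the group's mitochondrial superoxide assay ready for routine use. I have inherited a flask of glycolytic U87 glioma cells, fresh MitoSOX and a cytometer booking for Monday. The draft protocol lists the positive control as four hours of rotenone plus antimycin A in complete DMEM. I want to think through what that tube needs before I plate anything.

Fluorescence builds when superoxide oxidizes the dye, so it reflects both production and cellular defenses. DMEM's glucose probably sustains those defenses, and my control could stay dim however much inhibitor I add. Starvation alone may do little too. I need them together.

I'll rinse twice with warm PBS, then give 0.5 µM rotenone and 100 µM antimycin A in glucose-free medium for four hours, also trying 1–10 µM antimycin. Since findings elsewhere are mixed, I'll check live-cell medians for vehicle and drugs in both media before revising the protocol.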